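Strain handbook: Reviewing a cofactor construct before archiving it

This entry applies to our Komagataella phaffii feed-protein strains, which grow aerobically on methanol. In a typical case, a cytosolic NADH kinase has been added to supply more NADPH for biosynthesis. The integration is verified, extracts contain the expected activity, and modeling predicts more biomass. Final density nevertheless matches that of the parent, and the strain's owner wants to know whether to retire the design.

An enzyme that is active in respiring cells but leaves growth unchanged may be helping and harming at once. Extra NADPH can raise reactive oxygen species (ROS), a cost that models and extract assays miss. Support for this masking is limited to one formate-grown yeast lineage, and other laboratories often see ROS fall, so test each strain.

1. Grow parent and construct with and without 10 mg/L butylated hydroxytoluene, using three or more independent clones. The treated parent is essential because it reveals general stress relief. Vortex in a 1,000-fold acetone stock to avoid precipitation, match acetone in controls, and use less if the parent is inhibited.

2. Use shake flasks unless plates perform equally well. Passage several times and run carbon-free controls, because stored material can support roughly two doublings.

3. Divide the engineered-to-parent final biomass ratio with treatment by the same ratio without it. Estimate the confidence interval using logarithms. Accept a hidden benefit only if this quotient exceeds one and the treated construct outgrows the treated parent, since merely repairing a sick strain gains nothing.

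4. Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate (485/535 nm) and 200 nM MitoTracker Red FM (581/644 nm), normalizing to OD. Masking should give more ROS and less mitochondrial signal, with protection reversing both.

5. Repeat using a six-hour preculture with 10 µM menadione as the protection. This induces the cell's own defenses and guards against a scavenger artifact.

6. After a rescue, retain the kinase and overexpress cytosolic superoxide dismutase or glutathione reductase. Choose by growth and ROS in the combined strain, because enzymes that lower ROS separately can raise it together. Verify dry weight per methanol consumed, as OD does not establish yield.

7. Record the test as inconclusive if ROS remains high. If it was normal, or falls without a growth gain, examine cellular enzyme flux, ATP supply and assimilation.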